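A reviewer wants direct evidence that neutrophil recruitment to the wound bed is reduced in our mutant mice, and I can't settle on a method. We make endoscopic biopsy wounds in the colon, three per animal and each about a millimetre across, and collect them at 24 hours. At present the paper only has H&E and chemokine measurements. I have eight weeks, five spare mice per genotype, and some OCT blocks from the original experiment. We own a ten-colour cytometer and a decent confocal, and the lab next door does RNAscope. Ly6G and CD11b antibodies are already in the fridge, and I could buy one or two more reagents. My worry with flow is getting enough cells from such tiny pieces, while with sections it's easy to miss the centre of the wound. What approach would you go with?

I would use immunofluorescence on serial sections. It shows neutrophils in the wound bed itself, whereas flow loses location and dilutes the wound with surrounding tissue.

- Buy EpCAM to define the wound edges and neutrophil elastase to confirm neutrophils. Distal colonocytes also express Ly6G, so using it alone could inflate counts at the margins. If you can borrow CD31, use it to exclude intravascular cells. Choose direct conjugates or different hosts, since many of these antibodies are rat.
- Spend the first two weeks optimising on the OCT blocks, which may also provide an independent dataset. Start Ly6G at about 1:200 with far-red detection, and check whether your clone stains unwounded distal epithelium.
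- Wound the spare mice at matched distances from the anus, with both genotypes in each session. At 24 hours, pin the colon flat, find the wounds under a dissecting scope and mark beside each with tissue ink before embedding.
- Cut 10 micron sections through each wound and stain every tenth. The widest epithelial gap identifies the centre, so you cannot miss it.
- Count EpCAM-negative cells carrying Ly6G and elastase in three central sections blind, reporting neutrophils per square millimetre of wound bed and scoring the surface slough separately. Average the wounds so that each mouse is one data point.

Take blood at collection for Ly6G and CD11b flow with absolute counts, since normal circulating numbers help distinguish defective recruitment from neutropenia.

If sectioning proves unreliable, image whole-mount wounds by confocal. Should the reviewer insist on flow, pool three 2 mm punches per mouse and add counting beads, with unwounded punches as the baseline. Exclude EpCAM-positive cells before gating on CD11b and Ly6G.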